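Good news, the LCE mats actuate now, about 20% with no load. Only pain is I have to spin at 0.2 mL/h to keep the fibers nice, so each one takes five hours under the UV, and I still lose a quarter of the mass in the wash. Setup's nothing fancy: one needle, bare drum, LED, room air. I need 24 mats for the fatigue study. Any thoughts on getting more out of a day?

I'd try nitrogen or a warm drum first, then more needles. Losing a quarter of the mass suggests incomplete cure, probably from oxygen inhibition if these are acrylates. Slow curing may also be what limits your flow.

1. Enclose the drum and lit part of the jet, and purge to below about 1% oxygen, venting to the hood. Avoid argon, which arcs easily. If that's awkward, post-cure under nitrogen for 10 to 20 minutes on the backing before washing, though this won't speed up spinning.
2. If you stay in air with acrylates that land soft, try warming the drum surface to about 50 °C, below the uncured oligomer's clearing point, using an infrared lamp kept clear of solvent vapor. Warmth can help fibers cure before they merge, though it may not buy you more flow.
3. Run short trials at 0.2, 0.4 and 0.6 mL/h, with and without the purge or heat, comparing fibers, stroke and wash loss (aim below 10%). At 0.4, a mat takes 2.5 hours. If fibers land wet, lengthen the gap. If loss stays high, check the initiator and stoichiometry.
4. Add two or three needles a few centimeters apart, each with its own syringe and equal UV exposure. Even at your current flow, three in total give you a mat in 100 minutes.
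5. Collect a narrower band or use a smaller drum if you're trimming off much waste.

Also check whether you need 24 independent mats or just 24 specimens. Six mats cut into four strips each would take 30 hours instead of 120, with each mat's strips spread across test conditions. Settle the recipe first, since a better cure can change both stroke and fatigue life.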